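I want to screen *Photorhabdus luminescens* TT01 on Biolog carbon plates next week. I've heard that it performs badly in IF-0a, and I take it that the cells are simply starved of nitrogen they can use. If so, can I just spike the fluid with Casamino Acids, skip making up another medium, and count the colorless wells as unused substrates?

I'm treating a guess as settled. TT01 does respire poorly in IF-0a and doesn't use inorganic nitrogen here, but the fluid might also inhibit it or lack minerals or buffering. The working recipe changes both base and supplement, so my shortcut could leave false negatives.

I'll compare IF-0a with ammonium-free modified M9, matching dye, cell density and 0.05% Casamino Acids, with and without 20 mM mannose. Equally strong color above the blanks would clear the shortcut for mannose only, leaving weaker substrates to check. Meanwhile, the complete M9 recipe is my choice for the screen.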